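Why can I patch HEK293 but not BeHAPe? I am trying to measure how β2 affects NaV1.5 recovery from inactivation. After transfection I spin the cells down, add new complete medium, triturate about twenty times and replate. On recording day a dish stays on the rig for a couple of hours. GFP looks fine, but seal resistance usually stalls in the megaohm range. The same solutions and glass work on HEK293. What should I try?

Best answer: Seals stall in this line when the membrane throws out blebs, which is encouraged by new medium, trituration and a long stay in the bath. You have all three. The biggest gains should come from conditioning the medium and cutting the shear.

1. Start today by growing BeHAPe to confluence in IMDM plus 10% serum. Wait one more week, then collect the medium, filter it (0.22 µm) and refrigerate it. Younger medium is untested.
2. A day after transfecting, detach the cells with Versene. Use your conditioned stock for washing, resuspending and plating.
3. Put the suspension straight through a 10 µm nylon mesh and barely pipette it. Those pores are roughly one cell across, whereas a standard 40 µm strainer passes clusters.
4. Seed several dishes thinly and patch the following morning.
5. Switch just one dish to bath solution, pick a smooth green cell, and be done in about half an hour, even if that means one cell per dish.

Don't expect a complete cure. No seal success rate has been reported, so log your own attempts.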